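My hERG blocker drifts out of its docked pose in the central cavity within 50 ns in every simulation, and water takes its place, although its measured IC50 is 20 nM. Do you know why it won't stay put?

Most likely the pose or the channel conformation is wrong for your compound. Many potent hERG blockers favour the inactivated state, whereas the commonly used 5VA1 structure is open and drug-free. A 20 nM IC50 also doesn't guarantee a single rigid pose.

I would check these in order:

- The receptor may not fit. Redock into an inhibitor-bound structure or an MD ensemble, with Tyr652 and Phe656 flexible.
- The protonation or ion placement may be wrong. Most blockers bind as cations, and a K+ in the cavity or innermost filter site can repel them. Compare runs with that ion removed.
- Equilibration may be too abrupt. Let water and side chains settle around the restrained ligand for 10 to 20 ns, then release it gradually.
- Ligand parameters may be poor. Refit charges and torsions with high penalties.

Run three 100 ns replicas from several distinct poses, and judge them by contacts against mutagenesis data rather than RMSD. If the ligand stays in the cavity and keeps its aromatic contacts, cluster where it settles, allowing for fourfold symmetry, since that may be the better pose. If it always leaves, try enhanced sampling to search for poses.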